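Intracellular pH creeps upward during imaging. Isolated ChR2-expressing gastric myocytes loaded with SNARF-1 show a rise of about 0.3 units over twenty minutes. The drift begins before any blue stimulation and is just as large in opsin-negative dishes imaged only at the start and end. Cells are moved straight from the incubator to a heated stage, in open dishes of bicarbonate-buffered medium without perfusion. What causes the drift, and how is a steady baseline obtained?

The drift is almost certainly caused by CO2 escaping from the medium. Bicarbonate buffer holds its pH only under the CO2 level it was designed for, so a warm, open dish can climb from pH 7.4 toward 8 or beyond. CO2 also leaves the cells, directly alkalinizing the cytoplasm. Your controls already exclude ChR2 and cumulative imaging light.

To confirm it, leave a cell-free dish on the stage for twenty minutes and measure its pH before and after. Medium containing phenol red will turn visibly pinker or purple.

Any of these approaches should give a steady baseline:

1. Keep the bicarbonate and supply humidified 5% CO2, or whatever your incubator uses, to a covered stage chamber. This is my preference because it preserves bicarbonate-dependent pH regulation. Pre-equilibrate the loading and wash solutions too.
2. Perfuse at about 1 to 2 mL/min with warmed buffer containing roughly 25 mM bicarbonate, continuously gassed with 5% CO2. This is better when you need drug additions and washout. Use short, low-permeability tubing, since silicone leaks CO2.
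3. If gas is unavailable, use bicarbonate-free Tyrode solution with 10 to 20 mM HEPES, adjusted to pH 7.4 at the imaging temperature. Allow 20 to 30 minutes for the initial alkalinization to settle, and expect some change in resting pH and buffering. Simply adding HEPES to your present medium only slows the drift.

Let the temperature settle, then require five to ten minutes of baseline within about 0.03 units before stimulating. Run one unstimulated dish for the full experiment as a time control.

If the ratio still creeps while bath pH is stable, check for evaporation and for dye leakage or compartmentalization. Calibrate at the same temperature with high potassium and about 10 µM nigericin, ideally in a separate chamber, because nigericin sticks to plastic and can disturb later recordings.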